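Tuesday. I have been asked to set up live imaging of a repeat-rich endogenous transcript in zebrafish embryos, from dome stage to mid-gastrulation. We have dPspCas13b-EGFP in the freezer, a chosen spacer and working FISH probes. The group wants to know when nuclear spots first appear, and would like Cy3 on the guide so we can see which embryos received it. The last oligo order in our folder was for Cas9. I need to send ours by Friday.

I could copy that order, protect both ends and put the dye wherever it is cheapest. But the two ends of this guide do different jobs. The spacer pairs with the transcript, while the protein has to recognize the direct repeat. Cy3 on the repeat's 3′ end can wipe out labeling that a plain guide would give, probably by disturbing folding or recognition. On the spacer end, Cy3 alone improves contrast.

So orientation comes first. PspCas13b reads 5′-spacer-repeat-3′, and I will write "5′-Cy3-spacer-repeat-3′-OH, repeat unmodified" on the form. I can add 2′-O-methyl phosphorothioate to the first three spacer nucleotides, though that is optional with the dye. If we move to RfxCas13d, the protection moves to its 3′ spacer end.

I will ask for an ordinary support, with Cy3 coupled as the last phosphoramidite and mild deprotection. An NHS ester on a 5′ amino linker would also do. Either way, I want HPLC purification.

At the bench, I will preassemble about 5.6 µM protein with 8.4 µM guide and inject about 1 nL into one-cell embryos. If I include a reporter as a positive control, its plasmid goes in at 50 ng/µL. Then I will titrate for signal-to-noise. A third as much guide may suffice, and extra dPspCas13b tends to raise background.

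My first session needs unmodified and non-targeting guides alongside, followed by single-molecule FISH to confirm the spots. Red embryos only tell me that the injection worked. I will score nuclear puncta in EGFP, skip the big nucleolar aggregates and distrust cytoplasmic Cy3 dots.

The evidence against touching the repeat is thin, and I cannot say that every modification there is harmful. I could test one side by side, but imaging through gastrulation does not require protection at that end.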